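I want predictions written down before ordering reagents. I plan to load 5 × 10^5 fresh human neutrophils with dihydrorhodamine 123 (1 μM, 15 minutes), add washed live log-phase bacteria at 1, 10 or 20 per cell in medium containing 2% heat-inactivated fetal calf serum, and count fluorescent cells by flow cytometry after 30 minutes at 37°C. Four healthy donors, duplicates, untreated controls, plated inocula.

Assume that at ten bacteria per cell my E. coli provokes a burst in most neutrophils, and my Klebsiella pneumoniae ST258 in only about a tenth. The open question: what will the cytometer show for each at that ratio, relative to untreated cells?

Let's follow a neutrophil through the tube. We load it with a nonfluorescent probe, add bacteria and warm it. If an encounter triggers its oxidase, peroxide appears within minutes and, with myeloperoxidase, converts the probe to rhodamine 123. That product accumulates and is largely retained, so even a finished burst remains visible at 30 minutes, provided we chill the tubes and read promptly.

Could our neutrophil just be slower with Klebsiella? Without active complement, contact with an encapsulated bacterium may be unproductive, and more cells might respond later. But 30 minutes covers the usual burst, and for timing to erase our contrast, most cells would have to start afterwards. That conflicts with our premise that only a tenth respond. We simply attach the time to our prediction.

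Could a quiet cell pick up peroxide from active neighbours? It could brighten slightly, but dilution and cellular catalase should keep it well below true responders.

So we write down that untreated cells stay dim, with perhaps a few percent positive. E. coli shifts most neutrophils into a clearly bright population, with a large rise in median fluorescence. ST258 leaves the main peak and median near untreated levels, with a bright tail of roughly 10%.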